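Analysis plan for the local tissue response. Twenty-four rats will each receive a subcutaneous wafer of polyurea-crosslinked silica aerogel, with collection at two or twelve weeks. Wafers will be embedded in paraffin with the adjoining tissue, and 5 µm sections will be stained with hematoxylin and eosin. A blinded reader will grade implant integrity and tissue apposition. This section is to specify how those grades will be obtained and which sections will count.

The natural first choice would be to mount on standard adhesive slides and grade whatever remains. That would confuse preparation loss with degradation, because this aerogel adheres weakly to silane, poly-L-lysine and Superfrost slides and readily separates from them early in staining.

We will therefore specify egg albumin-coated glass, on which it remains through coverslipping.

Before study sections are cut, a block with exposed implant will supply several alternating sections for albumin and standard slides. These will share one drying and staining run, with aerogel presence recorded before dewaxing and after coverslipping. Absence at the first inspection will prompt a review of cutting and transfer. Standard slides will be acceptable only if they also retain the material. If both types lose it, sectioning will pause until retention is achieved.

No degradation grade will rest on a void alone. Any section lacking its implant will be replaced by a recut on albumin. Where no recut is possible, the implant area and any disrupted interface will be reported as not assessable.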